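An outcome with two sources can survive the loss of either.

A plant immune receptor can still pull down a pathogen protein after its recognition domain is replaced, because the remainder of the receptor supports association. The blot suggests that recognition persists when it has gone.

Likewise, bacteria lacking the enzyme DsbA still form some disulfide bonds, slowly and probably through air oxidation. In shaken cultures, the enzyme's real targets can therefore appear to have little to do with it.

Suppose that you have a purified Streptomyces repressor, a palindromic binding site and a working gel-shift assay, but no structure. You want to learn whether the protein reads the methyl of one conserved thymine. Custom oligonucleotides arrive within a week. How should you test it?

Deleting the methyl and measuring affinity would again record only an outcome. The second source here would be a rearranged complex, which might recover the lost energy and make the methyl seem idle. This apparently happens in a phage repressor, where uracil barely weakens binding despite methyl recognition. For your protein it is only a suspicion, so check before accepting a negative.

1. Order 60-base-pair duplexes with T:A, U:A, C:G or 5-methyl-C:G in one half-site.
2. Measure all four affinities in replicate.
3. Footprint the T, U and methyl-C duplexes with DNase I, free and bound.
4. If methylation rescues the cytosine duplex with a normal footprint, count that as support for recognition, whatever uracil shows.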